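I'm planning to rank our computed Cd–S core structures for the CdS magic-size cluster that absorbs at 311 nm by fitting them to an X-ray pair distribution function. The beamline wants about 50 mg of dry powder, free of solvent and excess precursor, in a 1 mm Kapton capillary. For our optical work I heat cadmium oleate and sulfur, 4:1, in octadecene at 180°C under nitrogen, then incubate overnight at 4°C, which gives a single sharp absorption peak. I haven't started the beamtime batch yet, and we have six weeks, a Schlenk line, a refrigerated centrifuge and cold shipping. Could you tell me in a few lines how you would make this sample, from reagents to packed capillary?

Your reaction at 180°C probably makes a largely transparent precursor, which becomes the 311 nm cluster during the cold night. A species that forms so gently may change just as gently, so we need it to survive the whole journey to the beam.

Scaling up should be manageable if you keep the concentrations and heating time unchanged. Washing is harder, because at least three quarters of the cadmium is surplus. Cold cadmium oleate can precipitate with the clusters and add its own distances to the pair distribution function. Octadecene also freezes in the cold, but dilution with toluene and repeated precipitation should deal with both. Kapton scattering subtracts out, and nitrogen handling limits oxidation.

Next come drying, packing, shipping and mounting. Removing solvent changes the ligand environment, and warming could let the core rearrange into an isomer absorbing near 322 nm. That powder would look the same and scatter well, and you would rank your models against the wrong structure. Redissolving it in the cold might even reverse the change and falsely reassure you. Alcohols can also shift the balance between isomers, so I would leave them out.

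Is isomerisation the only change to fear? Repeated washing also disturbs the coating that stops clusters from growing, and larger particles would bias your fit toward larger cores.

Nothing in your solution spectrum predicts how serious that is. There is experimental evidence, though limited, that purifying oleate-capped clusters can generate ordinary quantum dots, while phenylacetate-capped ones generally come through intact. The reason is not established, and laboratories differ in their results with oleate.

I would therefore make the cadmium precursor with phenylacetic acid. As starting conditions, heat it with sulfur at 4:1, using 30 mmol/kg sulfur in octadecene, for 20 minutes at 180°C under nitrogen, then hold it at 4°C for about 20 hours. Expect to adjust this during the first fortnight. Precipitate and wash cold without alcohol, dry under vacuum on ice, seal the capillary under nitrogen, and keep it cold through shipping and measurement.

Compare absorption before washing and after drying, and accept only powder with a narrow 311 nm band and no new tail to the red. Repeat that spectrum after the beamtime. I am moderately confident that this will give you a sample free of dots.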